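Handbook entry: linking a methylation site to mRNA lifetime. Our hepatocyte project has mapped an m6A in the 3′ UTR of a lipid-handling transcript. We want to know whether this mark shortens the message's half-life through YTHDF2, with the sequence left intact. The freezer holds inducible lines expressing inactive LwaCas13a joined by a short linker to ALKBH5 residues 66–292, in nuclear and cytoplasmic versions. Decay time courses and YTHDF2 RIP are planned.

Most people would first place a guide beside the site, since ALKBH5 prefers single-stranded RNA. With this fusion, even a 3-nt gap can abolish editing, so an unchanged half-life would tell you nothing.

1. Cover the methylated A. Calling it 0, reverse-complement a unique 28-nt window, starting with −14 to +13. Try two or three overlapping windows, because the best position is unsettled.
2. Use the cytoplasmic line, because nuclear editing can remove the mark without raising abundance.
3. Induce for about 24 hours and confirm editing by SELECT, an elongation and ligation qPCR assay. Calculate 2^(−ΔΔCt) against an unmethylated position on the transcript and uninduced cells. More product means less methylation. Expect partial removal.
4. Include a flanking guide as a likely negative, because evidence for the sharp boundary is thin.
5. Measure decay and input-normalised RIP with the best guide, a non-targeting guide, and the best guide plus the inactive H204A fusion. A covering guide can itself block YTHDF2, so credit demethylation only with effects exceeding those of H204A.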